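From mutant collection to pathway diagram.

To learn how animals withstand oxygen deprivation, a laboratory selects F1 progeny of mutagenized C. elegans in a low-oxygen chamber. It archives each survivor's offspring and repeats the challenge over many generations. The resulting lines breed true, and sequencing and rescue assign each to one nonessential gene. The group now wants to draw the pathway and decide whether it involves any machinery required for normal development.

Lines like these are shaped by every generation of selection. A founder may survive through two heterozygous recessive losses of function, after which one becomes homozygous and suffices, while the other, in an essential gene, is purged. The diagram would then omit essential machinery despite successful rescue.

Before drawing it, sequence the earliest archives against the parent and retain heterozygous variants, even those that later vanish. The frequency of such losses is unknown, so check by rebuilding the genotypes. Add a partner when double heterozygotes withstand the original challenge and neither single heterozygote does.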